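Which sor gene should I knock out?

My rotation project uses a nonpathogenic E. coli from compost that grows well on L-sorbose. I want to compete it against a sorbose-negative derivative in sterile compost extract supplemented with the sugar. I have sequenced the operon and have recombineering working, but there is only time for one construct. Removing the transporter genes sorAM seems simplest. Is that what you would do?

Delete sorE in frame, removing the pathway's own reductase. Cells without sorAM can keep growing on sorbose, presumably by importing it through other phosphotransferase systems, so your competition might show a tie even if sorbose matters. This isn't established for every isolate, so give washed mutant cells 72 hours on sorbose alone, alongside the parent and a carbon-free control.

Before competing, grow the mutant by itself in plain and supplemented extract. Consistently poorer growth with sorbose means it has a sensitivity. Try less sugar, and if that fails, attribute its competitive loss to sensitivity and missing nutrition together.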